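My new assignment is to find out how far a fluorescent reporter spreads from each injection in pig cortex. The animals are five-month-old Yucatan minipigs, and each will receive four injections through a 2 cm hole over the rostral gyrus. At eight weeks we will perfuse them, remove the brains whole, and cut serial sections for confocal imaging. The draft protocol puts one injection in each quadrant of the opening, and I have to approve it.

Eight weeks in a growing pig makes me think about the skull. It can remodel enough in that time to cover the lateral cortex, which matters when someone has to find the label by looking through the old hole. For that job I would group the sites medially.

Here, though, every image comes from a brain that has been taken out. Wherever the rim ends up, it cannot hide a site in my sections. Bunching the injections would just make their labeled regions more likely to merge, spoiling the measurement of spread.

I'll keep one injection per quadrant, with equal volumes and depths, away from the sagittal sinus and surface veins. I'll photograph their positions against the vessels and sulci, and still protect the cortex from dural adhesions so that it comes out intact. After perfusion I'll use those landmarks to cut a generous block, section through all four sites, and measure the labeled extent around each track with one consistent threshold. I can approve the layout as drafted.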